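A rescue assay is meant to tell whether a metal protects chytrid fungal spores from an inhibitor. If it measures only growth during exposure, it misses spores that are alive but arrested. They declare themselves only after the inhibitor is replaced with plain medium.

A screen against the parasite Theileria can stumble too, if it watches only the growth of infected white blood cells. Some compounds reduce the parasite while the host multiplies normally, so parasites must be counted directly. In both, the signal costs more than the activity alone can supply.

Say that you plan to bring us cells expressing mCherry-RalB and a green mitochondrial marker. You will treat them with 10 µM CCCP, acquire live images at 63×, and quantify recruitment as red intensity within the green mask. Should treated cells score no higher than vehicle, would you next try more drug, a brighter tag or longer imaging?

All three options retain the rule that RalB must enter the mask, just as the spores had to grow and the host cells had to falter. You could exhaust them and still wrongly decide that RalB stays put. Unlike the spore assay, though, yours may need no further incubation, because the evidence can be in the same images.

CCCP tends to send Ral into puncta adjoining mitochondria, which within-mask intensity underestimates. We advise plotting intensity profiles first. If peaks are offset, apply median and top-hat filters, threshold both channels, and slide a square window over images from every condition. Fix its size on separate pilot controls, with 64 pixels as one candidate, depending on pixel size. Count mitochondrial pixels (m), RalB pixels (p) and pixels in either mask (u). Score windows containing both channels as min(m/p, p/m) × (m + p)/(2u), average them, and compare this proximity index across independent experiments.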